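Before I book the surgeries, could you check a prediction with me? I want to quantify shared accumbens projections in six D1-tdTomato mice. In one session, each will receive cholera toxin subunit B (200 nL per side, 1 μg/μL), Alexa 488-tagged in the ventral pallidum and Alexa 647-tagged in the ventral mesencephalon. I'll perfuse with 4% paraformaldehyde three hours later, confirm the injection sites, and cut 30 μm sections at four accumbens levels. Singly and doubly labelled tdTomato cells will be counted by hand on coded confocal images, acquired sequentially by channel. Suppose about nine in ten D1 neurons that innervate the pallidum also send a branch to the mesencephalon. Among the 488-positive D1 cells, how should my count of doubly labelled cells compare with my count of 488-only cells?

On the anatomy alone, you'd expect about nine doubly labelled cells for every 488-only cell. That assumes each branch reports itself by labelling the soma.

Could the choice of tracer shift that? Cholera toxin B won't label every axon, and an injection covers only part of the target. If it caught, say, 70% of mesencephalic branches, you'd see roughly 63 doubles to 37 singles. Another method might give a different fraction, but with reasonable coverage doubles would still lead.

The three-hour survival is a much bigger problem. The tracer has to be internalised, transported and accumulated in the soma until it is visible, which normally takes days. The pallidum is roughly a millimetre from the accumbens, while the mesencephalon is roughly four to five. Even at fast transport rates of a few millimetres an hour, little 647 could have arrived after the delay for uptake. Any early labelling will favour 488, including some from direct spread, and both injection sites will still look fine.

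So the nine-to-one prediction won't hold as planned. Expect few convincingly labelled cells, mostly 488-only, with doubles near zero, which would falsely suggest separate projections. Book the perfusions about seven days after surgery. Doubles should then outnumber 488-only cells if the injections cover their targets well, though probably by less than nine to one.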